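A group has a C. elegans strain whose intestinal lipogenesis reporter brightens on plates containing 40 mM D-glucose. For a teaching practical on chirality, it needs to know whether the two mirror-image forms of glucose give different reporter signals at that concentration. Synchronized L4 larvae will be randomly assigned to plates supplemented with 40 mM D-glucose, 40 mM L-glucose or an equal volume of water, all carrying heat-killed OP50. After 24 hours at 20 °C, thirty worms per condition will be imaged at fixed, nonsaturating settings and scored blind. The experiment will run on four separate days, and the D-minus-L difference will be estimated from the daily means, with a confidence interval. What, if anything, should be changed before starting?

The comparison that matters here is D-glucose against L-glucose, both at 40 mM, so I first wonder whether anything other than handedness could separate those plates. That much sugar adds an osmotic load, which might affect an intestinal reporter, but both forms add the same load. It would complicate a comparison with water while cancelling out of the D-minus-L estimate.

The food is my next thought. Living OP50 would metabolize D-glucose, growing differently and perhaps acidifying the agar, so the worms could be responding to an altered lawn. These bacteria are heat-killed, which closes that route as long as the usual killing procedure works.

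The worms themselves should absorb and metabolize the two sugars differently, and might even feed differently on them. That would trouble me if the claim concerned a particular glucose sensor. For a practical on chirality, though, those are all legitimate consequences of handedness. An impurity in the L-glucose is conceivable, but nothing here suggests one, and I would not demand chemical analysis of an ordinary reagent.

Could one group simply be older or imaged more favourably? Randomizing synchronized L4 larvae balances starting age, and most development is already complete. Fixed, nonsaturating settings and blind scoring protect the measurement. Gut autofluorescence adds background, but I expect it to be modest in such young adults beside a reporter already known to brighten.

Worms sharing a plate are not independent, and using daily means respects that. Four days will give a fairly wide interval, which could leave a small difference unresolved, but a classroom demonstration needs a large one anyway. The water plates will show whether the known response appeared.

I would start as planned, without changes, taking the D-minus-L difference within each day and building the interval from those four values. I am confident that this is a fair comparison, and I expect, with somewhat less certainty, that the D-glucose worms will be brighter.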